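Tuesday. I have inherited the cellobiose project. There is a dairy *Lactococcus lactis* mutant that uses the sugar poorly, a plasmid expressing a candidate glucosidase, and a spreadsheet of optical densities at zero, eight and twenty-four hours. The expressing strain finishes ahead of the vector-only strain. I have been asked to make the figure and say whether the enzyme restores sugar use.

Normally I would test the difference between those two strains, but that assumes the bare vector does no damage. Suppose it provokes a prophage and the insert happens to stop that. I would get the same spreadsheet from a useless enzyme.

I know pBAD30 promotes ϕ80 lysis in *E. coli* GR536. That is just one combination, with no known mechanism, so I cannot presume it here. Still, lactococci often carry prophages, and checking is cheap.

Above all, I need the mutant without plasmid and the mutant expressing a catalytically dead glucosidase. If both keep up with my candidate, the rescue is probably false.

My time points could also straddle an entire crash and recovery. I will collect readings every six minutes, on glucose as well as cellobiose, and view the early portion unlogged. Wherever growth hesitates, I will pellet a sample and test diluted supernatant for plaques. Blank lawns will mean little unless my indicator is susceptible.

The figure can wait until the active enzyme beats a healthy control specifically on cellobiose.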